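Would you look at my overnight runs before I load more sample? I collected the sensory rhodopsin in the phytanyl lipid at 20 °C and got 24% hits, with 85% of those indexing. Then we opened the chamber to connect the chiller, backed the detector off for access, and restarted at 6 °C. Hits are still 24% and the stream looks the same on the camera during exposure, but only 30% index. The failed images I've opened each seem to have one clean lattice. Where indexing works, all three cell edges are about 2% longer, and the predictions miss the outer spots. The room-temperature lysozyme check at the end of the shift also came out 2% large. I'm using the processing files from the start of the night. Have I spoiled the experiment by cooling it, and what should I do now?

Cooling has almost certainly not spoiled it. The detector probably returned to a different position, so your geometry file is out of date. The lysozyme is the giveaway, since it was never chilled and shows the same 2% error.

Cells that come out 2% large mean the true distance is about 2% shorter than the file says, so the detector seems to have ended up closer than it started. Divide the old distance by 1.02 and reprocess a few hundred lysozyme hits, scanning in 0.2 mm steps until you recover the known cell and the outer predictions fit. Refine the beam centre and tilt too (geoptimiser or align_detector in CrystFEL). Check the logged photon energy as well, because a wrong wavelength can mimic a distance error.

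Then apply that geometry to a few thousand 6 °C hits, keeping the old file for the runs before the move. I would expect indexing to return to near 85%. If lysozyme comes right but the rhodopsin still lags, index without a reference cell to look for a real temperature effect, and use the new cell if needed. Merge the two temperatures separately either way.

Once that test works, load more sample and reprocess the night from the raw hits, including those that indexed. A short lysozyme run after every detector move will catch this next time.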